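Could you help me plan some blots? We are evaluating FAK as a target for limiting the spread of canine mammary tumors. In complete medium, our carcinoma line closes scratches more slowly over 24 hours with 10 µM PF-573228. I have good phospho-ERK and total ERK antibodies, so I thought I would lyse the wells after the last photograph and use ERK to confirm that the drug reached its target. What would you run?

Use FAK-pY397 to confirm inhibition, and measure ERK as a separate question at about one hour and at 24 hours. Phospho-ERK could make a working drug look useless. In Caco-2 cells, it can rise well above control within the first hour and still be raised the next day, while FAK phosphorylation and closure are reduced. In some other cancer lines it drops or does not move, so you need to find out what your dog cells do.

1. Prepare drug and vehicle wells for each harvest, matching the serum, coating, density and exposure of your scratch assay. An endpoint alone would hide an early change that later reverses.
2. Probe every lysate for phosphorylated and total FAK and ERK.
3. Calculate (phospho/total with drug) / (phospho/total with time-matched vehicle). Use two-sided tests, and set replicate numbers from a pilot.
4. If the direction switches between harvests, sample between them.
5. If ERK overshoots, run a dose series and an unrelated FAK inhibitor or knockdown. Feedback is an unproven explanation, and 10 µM may affect other targets.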